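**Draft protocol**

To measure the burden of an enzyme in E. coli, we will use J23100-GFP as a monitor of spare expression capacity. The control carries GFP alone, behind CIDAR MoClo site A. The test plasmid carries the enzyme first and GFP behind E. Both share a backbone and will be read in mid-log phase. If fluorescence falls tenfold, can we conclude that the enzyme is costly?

**Comments**

The monitor's upstream joint changes along with the treatment. Short promoters can respond to adjoining bases, probably because polymerase touches them too. Here the joint alone could explain your result, so a harmless enzyme would look expensive.

Replacing the four-base scar A with E lowers J23100 expression about 12.5-fold, and a spacer designed to be inert is no dependable cure.

1. Keep GFP behind A in both plasmids, with the enzyme second.
2. If GFP must follow E, insert 36 random bases between that scar and J23100 in an enzyme-free construct.
3. Screen about two 96-well plates for clones matching the A control, then retest and sequence them.
4. Use that same spacer and junction in both control and test plasmids.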